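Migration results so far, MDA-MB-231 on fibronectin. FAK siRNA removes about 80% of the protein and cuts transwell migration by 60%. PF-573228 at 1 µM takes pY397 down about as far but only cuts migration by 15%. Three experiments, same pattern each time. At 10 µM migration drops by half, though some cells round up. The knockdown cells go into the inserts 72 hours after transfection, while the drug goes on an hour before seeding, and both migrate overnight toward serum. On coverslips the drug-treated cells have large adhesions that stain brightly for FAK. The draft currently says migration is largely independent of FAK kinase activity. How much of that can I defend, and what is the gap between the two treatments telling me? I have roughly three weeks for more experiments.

You can defend "migration is much more sensitive to FAK depletion than to kinase inhibition," but not yet kinase independence. My best bet is that the gap reflects scaffolding. Inhibited FAK still sits in adhesions, as your staining shows, and can bind partners, although the enlarged adhesions suggest slower turnover. However, residual pY397 may be sufficient, inhibition may fade overnight, or the siRNA may have off-target or slow secondary effects. Don't lean on 10 µM, where rounding could mean off-target toxicity.

In week one, blot pY397 at the end of the assay under matching serum and fibronectin conditions. Also test a second siRNA and 72 hours of 1 µM drug, refreshed daily. Count viable, attached cells in parallel, and order plasmids now.

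Spend the remaining time rescuing the knockdown with siRNA-resistant wild-type FAK, kinase-dead K454R and, if possible, Y397F, at near-endogenous levels alongside empty vector. A 3′ UTR siRNA lets you use existing constructs lacking that region. Equal rescue by wild-type and K454R supports your claim, while rescue by wild-type alone argues against it. If only Y397F fails, the Src docking site is what matters.

If constructs won't arrive in time, try a second inhibitor such as VS-4718, and write that the data "suggest a kinase-independent contribution."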